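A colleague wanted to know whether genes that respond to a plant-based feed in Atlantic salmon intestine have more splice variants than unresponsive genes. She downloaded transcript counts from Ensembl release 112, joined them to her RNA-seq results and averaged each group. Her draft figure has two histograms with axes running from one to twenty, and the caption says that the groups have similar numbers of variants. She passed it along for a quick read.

Review: Please tabulate the full annotation before settling on "similar". Its counts end at ten, which suggests a technical cap, although that is unproven. Taking those tens literally could hide a difference, because the group richer in variants would lose more of them.

Finish both axes at "10 or more" and give each group's proportion in that bin. Recalculate both averages without those genes, noting that they now cover only genes below ten. Also compare the groups by permutation Wilcoxon test within expression strata, with the tens dropped and then tied. If the verdict changes, the caption must say that it rests on uncertain counts.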